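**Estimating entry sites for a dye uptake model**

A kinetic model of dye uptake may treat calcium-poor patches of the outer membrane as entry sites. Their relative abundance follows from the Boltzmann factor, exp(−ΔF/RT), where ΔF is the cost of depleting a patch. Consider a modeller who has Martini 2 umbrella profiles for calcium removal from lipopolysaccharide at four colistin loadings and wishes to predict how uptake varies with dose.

Exponentiating these profiles unchecked could invert the dose response. Depletion can freeze the simulated sugars, ions and water, and with more colistin it takes less depletion. First inspect every window, however well converged, using equal-duration average density maps of calcium, LPS core and headgroup water. Sharp spots indicate freezing when phosphate root mean square fluctuations also fall below the unbiased, drug-free level. Compare ΔF only across ranges mobile at every loading. If entry sites lie beyond them, leave the prediction open. This precaution rests on limited evidence, so verify the trend atomistically.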